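Someone mapping chromosome contacts would naturally assume that if one enzyme digests DNA throughout a fixed tissue slice, another will too. Yet MboI cuts poorly in thick sections where micrococcal nuclease works, possibly because the larger enzyme moves less freely through the tissue.

A microscopist might equally expect a protein seen by fluorescence to show up with gold-tagged antibodies. Within dense kidney matrix it may barely label, probably because the gold is too bulky to enter. Each has evidence that the target exists, but none that the chosen tool can get to it.

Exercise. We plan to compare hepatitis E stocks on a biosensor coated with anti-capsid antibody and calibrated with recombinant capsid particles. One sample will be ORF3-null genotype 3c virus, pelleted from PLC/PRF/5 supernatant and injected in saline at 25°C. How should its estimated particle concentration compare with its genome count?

Solution. Calibration again establishes only that an accessible target responds. The sensor's antibody corresponds to the enzyme or gold, and a viral membrane to the surrounding tissue. Expect poor capture, and so a low estimate that could be mistaken for defective release. Free capsid protein could add signal, so this prediction needs checking on the instrument.

The underlying fact is that ORF3-null virus from PLC/PRF/5 cells remains quasi-enveloped, at near wild-type RNA levels. Smaller probes would not solve this, because the membrane is sealed. Prepare the stock as for wild-type neutralization, with 1% sodium deoxycholate for 2 hours at 37°C and then 50 kDa ultrafiltration. Run it beside mock-treated virus at equal genome input, with processed virus-free medium as the blank. If shielding limits capture, treatment should increase it.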